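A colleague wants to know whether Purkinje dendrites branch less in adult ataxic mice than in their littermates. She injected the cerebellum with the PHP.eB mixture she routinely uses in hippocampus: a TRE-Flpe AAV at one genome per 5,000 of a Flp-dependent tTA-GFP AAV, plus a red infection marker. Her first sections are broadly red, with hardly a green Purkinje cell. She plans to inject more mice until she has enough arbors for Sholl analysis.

The telling detail is a hippocampal ratio used in cerebellum. Infected cells turn green only when leaky Flpe starts the tTA feedback loop, and Purkinje cells need roughly 30–300 times more Flpe driver for this. More mice would mostly supply more empty sections. Before comparing branching, she should pilot driver:amplifier genome ratios of 1:10, 1:30 and 1:100. The GFP amplifier should stay at about 60% of the volume, because activation drops nonlinearly with genomes per cell. Evidence for 1:30 is limited, so she should confirm separable arbors in both genotypes.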